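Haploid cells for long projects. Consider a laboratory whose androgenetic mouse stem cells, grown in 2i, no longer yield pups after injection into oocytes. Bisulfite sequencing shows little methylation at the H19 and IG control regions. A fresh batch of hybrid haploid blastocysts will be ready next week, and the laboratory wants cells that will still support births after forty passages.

Most people would replace the MEK inhibitor with a Src inhibitor and leave the cells in serum medium. Early results are encouraging, but both imprints gradually erode and births decline. Nor can the old line be rescued, since lost imprints do not return when global methylation recovers.

Derive new lines, and withdraw serum early. Use feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin at all stages. Plate zona-free blastocysts in DMEM containing 15% fetal bovine serum and the usual stem cell supplements. This brief exposure is necessary because serum-free outgrowths do not survive passaging. **After one or two passages, transfer the cells for good to serum-free N2B27**, made from equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, with the inhibitors and LIF unchanged.

Sort for haploidy regularly, and inject only lines or clones that remain highly methylated at both regions. Because this schedule rests on few lines, confirm it by bisulfite sequencing at an early passage and again near passage forty.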